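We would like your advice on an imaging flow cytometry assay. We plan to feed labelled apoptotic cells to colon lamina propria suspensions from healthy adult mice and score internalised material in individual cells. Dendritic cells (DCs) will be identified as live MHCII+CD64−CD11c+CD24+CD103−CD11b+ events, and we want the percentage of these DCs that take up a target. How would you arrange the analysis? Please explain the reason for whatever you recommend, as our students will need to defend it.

Divide that gate before scoring uptake. It includes atypical macrophages that lack CD64, F4/80 and CD88 and are more phagocytic than the CD14+ DCs beside them, so a pooled score would credit DCs with macrophage activity. Excluding CD14 would discard those DCs too.

Stain CD14 and CD26 in separate channels, with a CD26 isotype control. Exclude Ly6C+, CD64+ and CD88+ cells, draw your gate and plot CD14 against CD26. Score CD14−CD26+ conventional DCs, CD14+CD26+ DCs and CD14+CD26− macrophages separately for each mouse, using matching colon regions.

The functional reason is well supported. The CD14+CD26+ cells need FLT3L, are depleted by Zbtb46-directed ablation and induce Th17 cells in culture. The CD26− cells largely survive FLT3L loss or that ablation, are vacuolated and do not induce Th17 cells in culture. The precursors of both subsets are not established, so your students should make no claim about where they come from. The gate is mixed whatever their origin, so report three uptake percentages and attribute only the two CD26+ values to DCs.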